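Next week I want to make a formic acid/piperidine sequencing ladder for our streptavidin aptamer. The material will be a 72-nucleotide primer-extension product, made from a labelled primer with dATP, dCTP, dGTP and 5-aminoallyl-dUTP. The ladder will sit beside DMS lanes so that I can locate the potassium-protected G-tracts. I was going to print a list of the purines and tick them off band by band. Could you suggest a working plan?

Add every aminoallyl-dU position to your printed list, in its own colour. In enzymatically made aptamer DNA, both formic acid/piperidine and DMS/piperidine cut at these residues. With purines alone on the list, each extra band would put you another entry out of step.

Prepare the ladder from that same extension product and read it as A, G and aminoallyl-dU. Read the DMS lanes as G and aminoallyl-dU. The extra bands' strength is uncertain, so leave a modified position unticked if nothing fits. Let the sequence identify the guanines, and restrict your protection calls to them.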